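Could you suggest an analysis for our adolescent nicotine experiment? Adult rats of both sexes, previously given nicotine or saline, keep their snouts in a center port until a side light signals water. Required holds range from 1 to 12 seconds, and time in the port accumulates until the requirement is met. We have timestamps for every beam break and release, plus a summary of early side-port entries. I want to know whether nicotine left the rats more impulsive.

Work from the timestamps. Your summary omits occasions when a rat pulls out, cancels its response and returns. These cheap, incomplete responses are usually several times as common as early side entries and can reveal differences those entries miss.

1. Label each withdrawal before the light. A quick return without a side visit is a premature initiation, and a side entry is a false alarm. Make both main outcomes.
2. With treatment hidden, inspect withdrawal durations and set cutoffs for beam flicker and prolonged disengagement. Check video so that real, brief withdrawals survive.
3. Exclude correction trials, then divide each rat's counts by its trials, allowing several events per trial.
4. Fix a boundary between short and long holds beforehand, perhaps four seconds. Pooling lets easy trials dilute an effect.
5. Test treatment, hold length and their interaction, accounting for sex and repeated measures. Check for influential rats, and compare completed trials and mean reaction times for motivational or motor differences.

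Report both outcomes, whichever changes. Hyperactivity could contribute to initiations, so measure activity separately if you need to distinguish it from impulsivity.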